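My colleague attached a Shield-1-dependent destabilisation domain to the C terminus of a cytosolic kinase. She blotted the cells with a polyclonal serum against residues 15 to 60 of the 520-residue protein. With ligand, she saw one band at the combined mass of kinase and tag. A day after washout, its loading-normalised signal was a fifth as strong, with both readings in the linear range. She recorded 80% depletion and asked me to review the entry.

Her reading is sound. A serum can miss a fusion when it was raised against the short end to which the tag is joined, because binding may require a free terminus. Hers recognises a region more than 450 residues from the junction, and it shows the fusion in stabilised cells. The weaker band therefore reflects loss of the full-length protein.

The ordinary calculation applies: depletion = 1 − (washout signal / stabilised signal) = 1 − 0.2, or 80%. I would approve the entry and continue with the same serum.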